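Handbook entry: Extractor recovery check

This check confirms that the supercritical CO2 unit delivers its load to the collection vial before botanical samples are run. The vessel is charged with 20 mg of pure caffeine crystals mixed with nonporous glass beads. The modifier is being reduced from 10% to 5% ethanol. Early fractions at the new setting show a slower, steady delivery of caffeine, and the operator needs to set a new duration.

1. Divide the loaded mass by the delivery rate measured at 5% ethanol to obtain the minimum duration. For example, 0.5 mg/min would require 40 minutes. Simple scaling is appropriate because the available amount is known, and fresh fluid keeps dissolving the crystals while any remain.

2. Keep 20 mg as the expected endpoint. With plant material, a weaker fluid can level off at a lower yield, possibly because the tissue retains solute, and each condition then needs its own plateau estimate. This vessel holds free crystals on inert beads, so that extra work is unnecessary.

3. Add a time margin and rinse the collection line as usual. Delivery tails off as the last crystals shrink, and some caffeine may deposit after the pressure drops.

4. Assay against calibrated standards and apply the normal acceptance limits. If recovery is short, look for leaks, channeling or trapping losses.

5. Use this duration for the instrument check only. Evidence on longer botanical runs is mixed, so collect timed fractions from the actual plant before changing a sample method.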